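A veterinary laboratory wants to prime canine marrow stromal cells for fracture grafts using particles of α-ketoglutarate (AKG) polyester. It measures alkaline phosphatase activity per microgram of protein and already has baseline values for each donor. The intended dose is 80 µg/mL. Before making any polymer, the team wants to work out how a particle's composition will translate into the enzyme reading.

Each repeat unit yields one AKG and one diol, so the reading reflects AKG's benefit minus any diol harm. Slowing hydrolysis cannot change that ratio. Maximum diol equals dose divided by repeat-unit mass: 80/284, or 0.28 mM, for 1,10-decanediol. This looks harmless, but engulfment may concentrate it, and decanediol particles suppress pre-osteoblast differentiation while 1,8-octanediol particles promote it. Tolerability should therefore decide. Polymerize equimolar octanediol and AKG at 120 °C under vacuum for 36 hours. Canine cells may differ, so verify gains over untreated, diol-only and size-matched PLGA controls.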